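Detectable traces often outlive procedures that seem bound to remove them. Glutaraldehyde, for example, links proteins together but reacts poorly with duplex DNA, so a detergent gel should separate a fixed protein from its bound DNA. With mildly fixed p53, however, labelled DNA remains in the protein bands, held by unknown means. Argument alone would have dismissed a workable assay, as it can wherever partial survival is enough.

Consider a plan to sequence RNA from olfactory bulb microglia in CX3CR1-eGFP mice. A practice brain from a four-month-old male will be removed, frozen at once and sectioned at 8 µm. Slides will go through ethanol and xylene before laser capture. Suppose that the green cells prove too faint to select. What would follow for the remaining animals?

The temptation is to turn one failure into a rule that the label cannot withstand processing. Rules of this kind usually understate what a strong signal can survive. Like the DNA in detergent, eGFP in solvent has no obvious anchor, so paraformaldehyde appears obligatory. Adopting it would needlessly reduce RNA yield and integrity. Unlike the gel, however, this preparation does need changing.

Faint cells would show only that plain freezing is inadequate. Unfixed brain preserved with sucrose keeps bright eGFP cells identifiable through both solvents, by an unproven mechanism, and can give RNA integrity numbers above 8. The next mouse should be perfused with 20 ml of PBS and then 20 ml of 20% sucrose. Its brain should spend the night in 30% sucrose before freezing in isopentane at −40 °C. Once a thoroughly dried slide confirms visibility and RNA quality, the others can be collected in the same way.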